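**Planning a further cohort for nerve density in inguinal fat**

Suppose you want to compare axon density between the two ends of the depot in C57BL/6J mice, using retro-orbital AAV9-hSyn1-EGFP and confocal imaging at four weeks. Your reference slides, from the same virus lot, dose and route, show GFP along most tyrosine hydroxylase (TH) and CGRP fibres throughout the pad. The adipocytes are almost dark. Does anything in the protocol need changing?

**Possible concern.** Given systemically, AAV9-hSyn1 sometimes leaves the TH-positive and CGRP-positive axons of inguinal fat unlabelled, whereas EF1α reaches both classes. This matters when someone measures density with a vector whose coverage is unknown, because the few visible fibres get mistaken for the whole supply. The outcome varies from lab to lab, which is why each lab should check its own vector by staining for the reporter together with both markers.

**Assessment.** Your reference slides are that check. They show the reporter in both classes across the depot, and they come from the lot, dose and route that the new animals will receive. Dark adipocytes alone would say nothing about coverage, but here the overlap with TH and CGRP answers the question directly. Moving to EF1α would add non-neuronal background without solving any problem you have.

**Action.** No further pilot is needed. Record the lot number and reference slides with the experiment, inject the cohort with AAV9-hSyn1-EGFP, and measure density at four weeks as usual.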